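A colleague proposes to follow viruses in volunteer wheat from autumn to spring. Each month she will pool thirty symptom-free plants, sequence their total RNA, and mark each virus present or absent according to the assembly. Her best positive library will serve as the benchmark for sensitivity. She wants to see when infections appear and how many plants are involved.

I would not accept those absences unchecked. With small RNA from grass weeds, sequencing can miss viruses in pools where most plants are RT-PCR positive, and one library cannot supply another's detection limit. My hunch is that total RNA from symptom-free wheat could miss some too, so I'd start by looking. She should keep individual extracts and run RT-PCR for every candidate virus on each month's pool, including the apparently clean ones, sequencing any bands. She should then pay for plant-by-plant tests only in RT-PCR-positive pools and use those as her counts.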